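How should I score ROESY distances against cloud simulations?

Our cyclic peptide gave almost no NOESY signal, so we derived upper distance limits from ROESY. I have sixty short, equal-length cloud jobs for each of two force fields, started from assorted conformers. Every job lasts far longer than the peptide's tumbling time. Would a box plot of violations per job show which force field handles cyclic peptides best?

Merge each force field's sixty jobs before scoring anything. ROESY also averages over molecules, so a job stuck in one legitimate conformer looks misleadingly bad. Compute each effective distance as [mean(r^−6)]^(−1/6) across the merged frames, then average the excesses over the limits, counting satisfied limits as zero.

If big excesses share a residue, recheck its assignment, since that alone could flip the outcome. Any fix goes into both comparisons.

Your answer covers this peptide. Others may behave differently, so ranking takes many peptides, several observables and a mixed-effects model with peptide as a random effect.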